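Read the nitrogen analysis hastily, and you might declare a polymer well crosslinked. Yet when chains bearing acetoacetate groups are joined with excess 1,3-diaminopropane, nitrogen can look right while the softening temperature falls. Linkers attached at one end probably curl into rings, using up sites without connecting anything.

Yeast geneticists meet a similar reversal. They add copies of a repeated gene by nicking the DNA on either side. Two strong nicks can add fewer copies than one strong and one moderate nick, possibly because simultaneous breaks spoil repair. The mechanisms differ, but in each case the best output comes short of maximum effort.

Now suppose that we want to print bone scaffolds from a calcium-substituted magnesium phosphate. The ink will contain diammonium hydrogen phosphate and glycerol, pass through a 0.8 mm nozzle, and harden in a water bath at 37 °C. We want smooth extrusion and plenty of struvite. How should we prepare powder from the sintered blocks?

Grinding is our dial to turn, and turning any such dial fully up risks helping a competing process more than the intended one. Our counterpart to the useless ring is dittmarite, which needs one crystal water where struvite needs six. All that water must come from the bath, so the finest ink might yield the least struvite.

With plain Mg3(PO4)2 in glycerol, fine milling can almost abolish struvite without improving conversion, probably because tight pores and an early skin exclude water. Small specimens suffer too. For our substituted powder this is a suspicion, so test it. Begin near 13 µm, and compare that with all fines of 3–4 µm and a 3:1 coarse-to-fine blend, which should extrude more easily. Measure extrusion force, quantify the hydrates after three and seven days, and use the fewest fines that print well.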